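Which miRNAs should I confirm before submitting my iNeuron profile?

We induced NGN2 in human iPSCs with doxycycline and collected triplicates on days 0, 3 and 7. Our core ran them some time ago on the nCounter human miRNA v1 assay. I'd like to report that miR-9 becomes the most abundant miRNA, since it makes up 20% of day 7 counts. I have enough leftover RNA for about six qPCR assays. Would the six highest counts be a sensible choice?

Spend one assay on miR-124, whatever its count. The v1 assay can miss it even when qPCR indicates that it dominates induced neurons, and confirming your top six cannot uncover a false negative. If an uncounted miRNA were three quarters of the pool, your 20% would really be 5%.

Use two more assays for anchors, meaning miRNAs comfortably above background on both platforms. Try miR-302a and miR-96, provided they qualify on the days you use them. Give the rest to miR-9 and other expected miRNAs, especially those with blank rows.

Normalize counts to the positive controls, and verify that detected miRNAs show similar fold changes by ΔΔCq against 5S rRNA. If miR-124 is plentiful only by qPCR, calculate this per sample and anchor:

miR-124 counts = anchor counts × 2^(Cq of anchor − Cq of miR-124).

Substitute the mean, label it qPCR-derived, and redo all totals, percentages and ranks. Report each anchor's answer and whether the winner changes, because the conversion assumes comparable assay efficiencies.

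The failure is thinly documented and unexplained. Running known positive RNA on the panel would test it directly.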